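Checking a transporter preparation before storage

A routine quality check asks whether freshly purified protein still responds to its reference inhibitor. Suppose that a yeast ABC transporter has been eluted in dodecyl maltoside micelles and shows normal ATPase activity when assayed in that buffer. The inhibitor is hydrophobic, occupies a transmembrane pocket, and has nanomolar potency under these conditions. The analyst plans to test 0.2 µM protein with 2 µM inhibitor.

The planned tenfold excess is appropriate. Such a dose becomes doubtful in liposomes when the inhibitor must pass through short, saturated lipids such as DMPC/DMPA, which can greatly raise the amount needed. This sample is in detergent, where potency is already known and there is no bilayer to penetrate, so a comparison of lipid mixtures is unnecessary. Preincubate matched aliquots with inhibitor or solvent, keeping detergent constant. Measure initial rates, subtract the protein-free blank, and calculate fractional inhibition as 1 − (treated rate/control rate). Strong inhibition confirms a responsive preparation.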